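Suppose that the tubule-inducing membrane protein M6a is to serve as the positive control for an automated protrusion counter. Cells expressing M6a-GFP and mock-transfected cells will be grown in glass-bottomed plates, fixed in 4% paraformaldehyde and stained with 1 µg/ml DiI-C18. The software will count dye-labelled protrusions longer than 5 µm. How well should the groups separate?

The plan asks one signal to report a structure in both its ordinary and its altered form. Whenever detection depends on a property that the altered form may lack, change can masquerade as absence. Some peptide fibrils, for example, lack the standard X-ray peak for β-sheets although the sheets are there, possibly packed differently.

Here the altered form is a very thin membrane tubule. If its stained portion ends short of 5 µm, it drops out of the count altogether. Expect weaker separation than the cells warrant, by an unknown amount, and sound software may take the blame.

DiI can fail to fill M6a tubules even when every well is stained alike. Feed the counter the GFP channel, and replace the mock transfection with a GFP-tagged surface membrane protein that makes no tubules. Before committing to fixed plates, measure GFP counts and lengths in both groups live and again after fixation, which can roughly halve protrusion numbers in other systems. If either measure decreases, run the plates live.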